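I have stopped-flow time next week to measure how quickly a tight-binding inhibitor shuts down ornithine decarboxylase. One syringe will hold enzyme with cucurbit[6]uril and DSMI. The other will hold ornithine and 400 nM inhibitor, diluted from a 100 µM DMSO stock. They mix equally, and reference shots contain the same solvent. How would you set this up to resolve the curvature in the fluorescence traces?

Remake your stock at 10 mM, solubility permitting, and dilute it through buffer. You will still have 200 nM inhibitor after mixing, but DMSO will drop from 0.2% to 0.002%, below the working ceiling of roughly 0.005%.

This matters because DMSO itself occupies cucurbit[6]uril and releases the dye. Your present recipe would sacrifice about three quarters of the fluorescence, and subtracting reference shots cannot return that range.

Tolerance depends on your mixture, so first fire enzyme-free shots with and without solvent. Their brightness and putrescine responses should nearly coincide.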